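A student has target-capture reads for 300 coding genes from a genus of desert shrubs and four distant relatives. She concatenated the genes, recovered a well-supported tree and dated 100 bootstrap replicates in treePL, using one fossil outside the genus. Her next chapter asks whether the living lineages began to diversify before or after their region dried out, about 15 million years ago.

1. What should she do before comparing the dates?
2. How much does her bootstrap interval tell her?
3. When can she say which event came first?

Answer 1. She should date the genus again from differently processed data. She aligns the same genes and samples in two ways, one codon-aware, then filters each alignment to samples with at least 15%, 50% and 80% of genes, retaining those that define the crown and fossil nodes. For all six versions, she re-estimates branch lengths, cross-validates smoothing and dates bootstrap trees under the same calibration.

Answer 2. It describes sampling noise within one alignment, whose processing every replicate inherits. Crown age is roughly calibration age × crown depth / calibrated node depth, with depths in substitutions per site. Handling distant relatives or incomplete samples differently can move that ratio by tens of percent while relationships stay fixed. Evidence for that size is limited, so her own runs must establish the size and direction here.

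Answer 3. She can argue for an order if all defensible versions and their intervals fall on one side of the drying, even after varying the calibration and clock model on her preferred, youngest and oldest versions. Otherwise, the order is unresolved. Either way, she reports the spread as a sensitivity range.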